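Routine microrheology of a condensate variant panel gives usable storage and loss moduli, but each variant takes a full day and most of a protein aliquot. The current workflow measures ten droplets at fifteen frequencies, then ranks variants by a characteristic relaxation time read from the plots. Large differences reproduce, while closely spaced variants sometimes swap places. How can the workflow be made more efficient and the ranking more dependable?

Fit the relaxation time, measure fewer droplets, and spend the savings on independent preparations. Close variants probably swap because their differences are smaller than the variation between days, but reading the crossover can also misrank them, even reproducibly.

1. Fit both moduli together on a log scale, using one Maxwell mode if that suffices and otherwise two. Rank by the slower time, usually assigned to network rearrangement. Once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, even a clean crossover lies nearer the fast time, so it can track different motions in different variants. If neither model fits, there may be no single time to rank.
2. Test the shortcut on existing data. Refit using four droplets and fewer frequencies, and adopt that if the slow times and clear rankings survive. Keep the low frequencies, extending below one over the slow time in rad/s.
3. Run several variants per day in random order, with a reference variant, and report ratios to it. Fix temperature, salt, droplet age and bead size.
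4. Use passivated chambers holding 5 to 10 µL, sealed against evaporation, and freeze single-use aliquots.
5. Screen everything once, then repeat close contenders with at least three independent preparations. Calculate confidence intervals across preparations, and report unresolved pairs as ties.

If your instrument allows it, driving several frequencies at once saves more time, provided the total amplitude stays in the linear range. For a large panel, passive bead tracking or droplet fusion makes a cheaper first screen, though these mainly report viscosity and its ratio to surface tension, respectively, so confirm the finalists with sweeps.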